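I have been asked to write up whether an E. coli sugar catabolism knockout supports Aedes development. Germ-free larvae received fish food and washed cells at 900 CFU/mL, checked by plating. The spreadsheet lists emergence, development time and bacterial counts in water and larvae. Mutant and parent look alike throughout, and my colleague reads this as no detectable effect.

Could the inoculum have fed these larvae? That becomes a concern when wells start near 10⁸ CFU/mL, where nutrients in broth-grown cells probably cover for a missing pathway. These wells started at 900, so practically all the bacterial biomass was made on fish food, without the deleted gene. My colleague's reading stands, and I see no reason to repeat the work at another dose. I will fit the usual binomial mixed model, with experiment as a random effect, and report the difference and its confidence interval for this diet.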